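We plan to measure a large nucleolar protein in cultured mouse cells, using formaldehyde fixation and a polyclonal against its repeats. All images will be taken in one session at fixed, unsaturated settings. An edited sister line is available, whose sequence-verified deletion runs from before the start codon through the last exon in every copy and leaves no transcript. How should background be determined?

Day-to-day changes in illumination might be the first worry, but a single session avoids them.

The plan invites us to treat a disabled system as a zero, which fails when some activity survives and the assay can see it. The inhibitor LDN-193189, for instance, silences a signal set off by one growth factor but only dampens it when another is the trigger. Similarly, a frameshift near a start codon can leave up to about a tenth of the protein, probably through translation from a later ATG, making the blank too bright.

That requires a message to translate. This line has lost the whole gene and its transcript, so it is already a true null, and its fluorescence is background.

Use it in the ordinary way. Fix and stain it with the samples, measure the same compartment in each, and subtract its mean intensity from every reading.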